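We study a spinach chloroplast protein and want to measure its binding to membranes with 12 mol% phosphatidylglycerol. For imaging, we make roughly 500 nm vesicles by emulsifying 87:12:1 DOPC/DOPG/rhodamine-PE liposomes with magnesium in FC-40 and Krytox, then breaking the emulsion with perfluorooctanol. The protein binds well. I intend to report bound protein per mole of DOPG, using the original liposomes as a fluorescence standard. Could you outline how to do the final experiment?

Establish what is in your vesicles before measuring more binding. Your preparation keeps DOPG about three times as effectively as DOPC or rhodamine-PE, so your nominal 12% could be near 30%. The protein may be responding to a much more negative surface than you intended. Your fluorescence standard would also report about a third of the true DOPG, inflating binding per mole accordingly.

Begin by getting fusion to work well. Use 5.4 mM lipid with 20 mM Mg²⁺, add two volumes of FC-40 carrying 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant, and mix at about 29,000 rpm for three minutes. Size the released material. Particles under 200 nm suggest leftover liposomes, in which case check the Krytox and magnesium or lower the lipid load.

Then make the essential measurement. Submit this trial batch and its parent liposomes for LC-MS with internal standards. For every lipid, take the standardized signal after processing over that before processing. Scale these ratios so that DOPG equals 1, and call them r.

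Now redesign the input. Divide each desired percentage by its r, then divide each result by the sum of all three. Until you have data, assume one third for DOPC and dye, which gives 94.6% DOPC, 4.3% DOPG and 1.1% dye. This is an untested extension from one lipid mixture, so make batches at 3%, 4.3% and 6.5% DOPG. Allow for fewer vesicles at these low levels.

Analyze the finished batches by LC-MS and choose the one nearest 12%. Use a calibrated LC-MS measurement of DOPG as the denominator for binding. You can also compare zeta potentials with extruded liposomes of known composition in identical buffer, bearing in mind that Krytox or magnesium carryover may bias them.

If you later add chloroplast galactolipids, or change surfactant or droplet size, measure retention afresh. If your imaging can tolerate smaller vesicles, simply extrude the 12% mixture.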